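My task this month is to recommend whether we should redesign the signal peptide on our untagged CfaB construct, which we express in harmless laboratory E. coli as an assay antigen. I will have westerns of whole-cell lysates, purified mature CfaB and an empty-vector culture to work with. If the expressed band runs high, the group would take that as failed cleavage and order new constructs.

My recommendation depends on where mature CfaB runs in these samples. E. coli whole-cell lysate slows CfaB, so even correctly cleaved protein could look like precursor beside the pure standard. I need 500 ng of mature CfaB mixed into empty-vector lysate, matched for buffer, cell density and loaded volume, next to 500 ng alone. Mixing brings the standard to about the native position, whereas a retained signal peptide still adds mass. I will recommend keeping the construct if our band aligns with the mixture, and investigate cleavage only if it runs above it.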